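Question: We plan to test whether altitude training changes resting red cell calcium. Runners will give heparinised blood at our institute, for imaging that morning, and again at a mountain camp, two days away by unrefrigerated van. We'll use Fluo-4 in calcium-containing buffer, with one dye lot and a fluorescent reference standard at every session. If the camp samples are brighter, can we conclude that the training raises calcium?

Best answer: Most people would ask about microscope drift between visits, but your reference standard covers that.

I'm more concerned that only one set of samples has to wait, with its enzymes still working. Such material keeps converting itself, and the products get credited to the original. The precursor of the clot-dissolving enzyme urokinase, for instance, gains activity in the fridge, probably because traces of active enzyme cut more of it.

In your van, the reaction is glucose consumption. The plasma acidifies and ATP falls, probably leaving the cells less able to handle the calcium in your buffer. That can raise the signal, so brighter camp samples wouldn't distinguish training from transport.

Use citrate-phosphate-dextrose-adenine (CPDA) at both visits, fill the tubes to the mark, and hold both sets at 4°C for the same interval. Either cold or CPDA can preserve the baseline for about 72 hours, so together they give you some cover if cooling fails. Warm EDTA won't help. Wash and load with glucose and calcium, and let the signal plateau, as restoring calcium can cause a brief overload. Not every lab sees the same storage effects, so before the camp, compare fresh blood with intermittently shaken aliquots at 24, 48 and 72 hours.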